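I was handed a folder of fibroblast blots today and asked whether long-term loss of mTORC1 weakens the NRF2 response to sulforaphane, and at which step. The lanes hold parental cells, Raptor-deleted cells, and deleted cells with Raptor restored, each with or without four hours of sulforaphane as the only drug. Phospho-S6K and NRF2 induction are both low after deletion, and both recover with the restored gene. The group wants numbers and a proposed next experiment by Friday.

A kinase inhibitor can silence its target's markers while lowering NRF2 through something else. That is probably what PP242 does in HEK293T cells, where it can block induction although Torin1, rapamycin and starvation do not. NRF2's short half-life therefore proves nothing about mTORC1. The evidence is slim and labs disagree, so anyone holding a PP242 result should check it against Torin1 at matched pathway suppression.

My lanes contain no kinase inhibitor, though. Raptor was removed genetically, and putting it back restores the response. That already ties the effect to mTORC1, and I have no need for an inhibitor panel.

I'll go ahead as usual. I'll normalize NRF2 to loading, subtract unstimulated from stimulated values, and compare those increases directly between the three lines across replicates. For Friday, I'll propose giving each line 10 μM MG-132 for four hours. Normal buildup in the deleted cells would argue against reduced synthesis, while poor buildup would justify measuring synthesis directly. My conclusion will cover sustained mTORC1 loss in these fibroblasts.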